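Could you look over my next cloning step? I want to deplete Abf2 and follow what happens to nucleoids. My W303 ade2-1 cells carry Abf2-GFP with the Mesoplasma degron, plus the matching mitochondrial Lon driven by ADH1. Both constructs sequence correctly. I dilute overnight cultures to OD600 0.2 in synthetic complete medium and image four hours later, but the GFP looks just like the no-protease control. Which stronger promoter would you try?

Keep your constructs for now and let the cells run out of adenine. In ade2 yeast, even ADH1-driven mf-Lon gives detectable degradation only when adenine is limiting and growth slows. Your four-hour harvest comes too early to judge the promoter.

First, prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid.

Next, put a fresh colony into 5 mL in a 50 mL tube. Shake at 30°C and 180 rpm for 16–18 hours, then image without diluting back. Let the culture redden, since raising adenine to 50 mg/L blocks degradation. The pigment will show in the mCherry channel. Most cells should have much less GFP than protease-free and degron-free controls collected alongside them.

Before interpreting nucleoids, replace the PIM1 coding sequence with the targeted protease, because ADH1-driven expression itself alters them. Depletion will be gentler but less efficient. Keep a protease-only control, as mitochondrial DNA levels can change.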